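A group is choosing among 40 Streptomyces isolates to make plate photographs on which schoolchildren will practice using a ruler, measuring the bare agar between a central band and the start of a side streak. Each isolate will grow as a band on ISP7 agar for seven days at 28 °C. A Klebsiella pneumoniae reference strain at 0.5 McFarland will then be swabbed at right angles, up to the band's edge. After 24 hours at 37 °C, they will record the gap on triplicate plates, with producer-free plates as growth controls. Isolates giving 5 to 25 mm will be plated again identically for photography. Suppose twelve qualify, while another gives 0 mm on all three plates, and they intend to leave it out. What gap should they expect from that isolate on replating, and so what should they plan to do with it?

A gap of 0 mm means that Klebsiella grew right up to the Streptomyces band. That is informative, because the common failures of a side streak, such as a dead inoculum or a swab that stopped short, produce bare agar and would exaggerate a gap. An excessively heavy inoculum could conceal weak inhibition, but the suspension is standardized, and twelve other isolates gave usable gaps under the same procedure. Agreement across three plates also makes an isolated handling error unlikely.

The result does not show that the isolate makes no antibiotic. It might make one that cannot cross the outer membrane of Klebsiella, or produce it only on another medium. A week of growth could even release nutrients that help the test strain enough to mask a weak inhibitor. However, the plates already record the net outcome of whatever the isolate does to the agar. Replating with the same medium, timing, temperatures and test strain gives that balance no reason to change.

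Antibiotic production in Streptomyces can vary between cultures, and triplicates prepared together do not capture all of that variation. A sliver of clear agar on another occasion is therefore possible. Moving from no gap on any plate to at least 5 mm would require a much larger change, and nothing described points to one. An isolate that had narrowly missed the threshold would have a better claim to another attempt.

What would be lost if the exclusion were mistaken? In a search for new antibiotics, a missed producer might justify trying other conditions. Here the purpose is to give children a distance to measure with a ruler, and twelve isolates already provide one, leaving room for a few to photograph poorly. Retesting would take another eight days of incubation for a picture that probably contains no gap to measure.

The group can expect, with high confidence, 0 mm or very nearly that on replating. They should leave this isolate out and photograph the twelve that qualified.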